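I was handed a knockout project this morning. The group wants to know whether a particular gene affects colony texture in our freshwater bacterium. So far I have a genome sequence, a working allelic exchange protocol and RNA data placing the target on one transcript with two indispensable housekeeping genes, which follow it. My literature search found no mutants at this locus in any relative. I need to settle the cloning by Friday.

I should build two alleles from one pair of arms: an in-frame deletion and a replacement with a resistance cassette facing the same way as the operon. A relative in which only the cassette worked would have settled the choice, but I have no such guide.

Why not trust the deletion alone? Keeping the frame protects translational coupling, yet the missing DNA might contain a promoter or stabilize the RNA. If the housekeeping products drop too far, I will recover only wild type and could wrongly call my target essential.

The cassette must bring its own promoter and no terminator. Both designs must spare the next gene's ribosome-binding site and start codon, so I will check for overlap. For the marked version, I will counterselect with its antibiotic, confirm that no vector or intact target remains, and skip marker excision.

Promoter rescue is an inference from a single locus, so I will measure downstream RNA against the parent. If the unmarked mutant appears with normal levels, I will use it. Either way, a texture change counts only if the target alone reverses it in trans.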